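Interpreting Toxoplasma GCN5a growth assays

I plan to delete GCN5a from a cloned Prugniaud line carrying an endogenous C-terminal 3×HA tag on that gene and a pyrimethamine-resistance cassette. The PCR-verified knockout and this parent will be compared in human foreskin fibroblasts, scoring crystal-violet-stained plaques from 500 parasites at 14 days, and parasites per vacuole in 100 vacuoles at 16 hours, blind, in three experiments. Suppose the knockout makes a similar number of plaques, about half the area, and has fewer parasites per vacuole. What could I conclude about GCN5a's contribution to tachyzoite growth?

Let's draw the family tree: Prugniaud, then the tagged clone, then the knockout made from that clone. We are comparing the last two, so the earlier tagging, selection and cloning history is shared.

Could the tag make our baseline misleading? If 3×HA partly impaired GCN5a, the parent would already have lost some function, and we would underestimate the cost of deletion. To create a false defect, the tag would have to make GCN5a boost growth enough to double plaque area, with deletion merely restoring normal growth. That is very unlikely for a small epitope at the endogenous locus. The immediate parent is the right comparator.

Could the knockout have picked up an unrelated change during transfection and cloning? PCR confirms the locus without excluding that, but an incidental change large enough to halve plaque area is less likely than an effect of the intended deletion. Complementation or a second independent clone would secure the attribution.

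Now we put the readouts side by side. Similar plaque numbers from 500 parasites tell us that a similar fraction can invade and establish a lasting infection. Smaller plaques tell us that expansion over repeated lytic cycles is reduced, which alone could reflect replication, egress or spread. Fewer parasites per vacuole at 16 hours places at least part of the defect within the first intracellular cycle, before normal egress. That covers only one or two divisions, but the 14-day plaques show that the disadvantage persists.

We can conclude that GCN5a is dispensable for tachyzoite viability but contributes to normal growth in this Prugniaud background in fibroblasts, most likely by supporting intracellular replication. We should report the effect as roughly halved plaque area with preserved plaquing efficiency, since a modest slowing of division can compound into that difference over two weeks.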